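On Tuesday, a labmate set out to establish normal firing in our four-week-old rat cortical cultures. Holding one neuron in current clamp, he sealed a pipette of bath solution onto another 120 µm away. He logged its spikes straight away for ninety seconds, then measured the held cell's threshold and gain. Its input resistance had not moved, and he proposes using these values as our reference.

Both measurements began too soon, including the spike log. The mechanical disturbance of landing a pipette spreads calcium through surrounding cells, and those that respond have lower thresholds and stronger evoked firing for minutes afterward. Neither of his reassurances applies, since this occurs with bath solution in the tip and leaves input resistance untouched. He should redo the session with a timer started at the seal and restarted at every new attempt. Once it reaches ten minutes (five at minimum), he can record spontaneous spikes, followed by the current steps.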